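Hsp70 recovered with salt-washed, stalled ribosomes can crosslink to a ribosomal protein far from where the new chain emerges. Washing probably uncovers that site. Going by abundance alone, I'd have assigned this chaperone to the chain.

Likewise, a bacterial protein that withstands detergent and salt, but comes free when the wall is digested, looks covalently anchored. It may only be trapped. Both readings mistake recovery together for proof of belonging. Now for my breeding schedule.

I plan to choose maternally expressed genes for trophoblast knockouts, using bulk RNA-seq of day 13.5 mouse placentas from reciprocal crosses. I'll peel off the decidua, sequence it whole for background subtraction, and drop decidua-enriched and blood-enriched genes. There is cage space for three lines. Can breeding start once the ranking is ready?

My ranking credits trophoblast with everything dissected alongside it, and a pooled measurement cannot tell residents from adherent neighbours. The placenta is my ribosome preparation or wall digest, and the doubtful passengers are transcripts from maternal cells at the invasion front. Those read maternal in both crosses, so I could spend a year deleting a gene in the wrong tissue.

Won't subtraction handle it? It can restore 50:50 overall and still miss these genes, probably because that thin band is diluted in whole decidua yet clings to the fetal piece. Strong reciprocal bias without decidual or blood enrichment therefore says nothing decisive about trophoblast.

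As with Hsp70, I need a location, so in situ hybridization goes into the calendar first. Signal in bordering maternal cells makes the bulk ratio uninterpretable, even if trophoblast also stains. Then I'll measure alleles in cultured trophoblast from both crosses, and book cages only for genes that stay biased.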